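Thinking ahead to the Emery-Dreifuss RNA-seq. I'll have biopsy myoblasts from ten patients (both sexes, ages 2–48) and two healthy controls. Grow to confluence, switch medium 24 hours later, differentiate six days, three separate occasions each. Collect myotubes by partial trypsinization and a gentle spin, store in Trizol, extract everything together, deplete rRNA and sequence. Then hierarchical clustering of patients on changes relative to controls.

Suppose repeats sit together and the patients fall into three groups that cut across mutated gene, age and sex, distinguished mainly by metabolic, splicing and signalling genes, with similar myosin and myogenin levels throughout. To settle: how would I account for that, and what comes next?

Your cells spend six days fusing, and each line could arrive at harvest with a different maturity and a different share of unfused cells. That matters because metabolism and splicing both change during differentiation. However, differences large enough to define three groups should also shift myosin and myogenin, and yours are similar. Variable harvest purity should likewise scatter repeats made on separate occasions. A subtler, stable difference between lines remains possible, and myosin isoforms and fibroblast markers in the same data will let you check it.

At harvest, the myotubes experience trypsin, detachment and a spin before Trizol stops everything. Those minutes can induce FOS, JUN and EGR1, but are too short to remodel much of the transcriptome. Fragile patient cells might respond more strongly, so check that immediate-early genes are not driving the signalling component. They are unlikely to explain the whole pattern.

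Having only two controls limits what you can call abnormal. Subtracting the same reference from everyone does not change the Euclidean distances between patients, though, so it would not create the groups. Confirm that they persist when you cluster the normalised expression values directly.

I would take this as evidence of three reproducible, candidate molecular subgroups. The likeliest account is that different mutations converge on a few downstream states, with the particular variant and genetic background deciding which one a patient's cells adopt. That is plausible for nuclear envelope proteins, which share roles in chromatin organisation and mechanical signalling. Next, check the groups against biopsy site, passage number and clinical features, and see whether they survive leaving out each patient. Then test a small marker panel in new patients and more controls, and follow the leading pathways with respirometry and splice-isoform assays. Correcting the mutation in one line per group would show which changes depend on the disease.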